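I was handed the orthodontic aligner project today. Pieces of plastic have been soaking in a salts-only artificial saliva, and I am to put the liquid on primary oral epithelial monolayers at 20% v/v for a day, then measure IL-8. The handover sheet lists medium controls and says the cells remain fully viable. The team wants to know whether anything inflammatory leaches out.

A quick comparison with medium could condemn harmless plastic. Saliva salts alone can lift IL-8 tenfold or more in viable monolayers. That magnitude is poorly established, so I need my own blanks at 1, 2.5, 5, 10 and 20%. I will divide each by medium and keep the highest percentage within a tolerance preset from control scatter. Every dose then gets that much total saliva and is divided by its matching blank. If nothing passes, I will extract in medium or run blanks on 3D tissue, where IL-8 seems steadier.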